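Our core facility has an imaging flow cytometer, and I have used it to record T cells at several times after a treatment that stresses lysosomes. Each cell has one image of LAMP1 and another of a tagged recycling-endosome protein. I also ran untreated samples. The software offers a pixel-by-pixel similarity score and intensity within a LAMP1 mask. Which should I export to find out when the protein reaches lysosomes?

Both can miss endosomes that gather next to lysosomes, however many cells you collect. Dividing by a halo around the mask can even turn their arrival into an apparent decline.

Start with line profiles from well-focused cells at every time point. If the channels peak together throughout, export masked intensity. If they ever peak side by side, export spot and lysosome masks for the entire series, including controls, and calculate nearest-edge distances. T cells have little cytoplasm, so judge those distances against spots randomly relocated within the same cytoplasmic region.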